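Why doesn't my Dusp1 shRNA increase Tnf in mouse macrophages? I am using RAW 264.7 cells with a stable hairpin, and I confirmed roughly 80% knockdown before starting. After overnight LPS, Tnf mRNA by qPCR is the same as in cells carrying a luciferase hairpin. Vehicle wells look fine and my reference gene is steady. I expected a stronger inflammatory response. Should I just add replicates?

First find out how much Dusp1 was present in the LPS wells when you lysed them. Silencing measured beforehand doesn't always survive stimulation, and extra replicates cannot fix a vanished contrast. The transcript can recover in knockdown cells whether or not it moves in controls.

Assay Dusp1 and Tnf in the same RNA from both lines, with and without LPS. Normalize each Cq by subtracting the reference, then compute R = 2^−(ΔCq_shDusp1 − ΔCq_shLuc) for Dusp1 within each treatment. If R went from 0.2 to 0.8, say, you would have only 20% knockdown at harvest. Check the hairpin-by-LPS interaction on ΔCq for both genes, and scale your plots to vehicle-treated shLuc.

If the gap closes, your negative is inconclusive. Switch to a knockout, and see whether extra Dusp1 suppresses Tnf. Either way, follow mRNA and protein at earlier times and lower doses. Continuously depleted protein points instead to saturation, compensation or no effect.

This precaution rests on sparse mRNA evidence from DNA stimulation, so let your own samples decide whether it applies to LPS.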